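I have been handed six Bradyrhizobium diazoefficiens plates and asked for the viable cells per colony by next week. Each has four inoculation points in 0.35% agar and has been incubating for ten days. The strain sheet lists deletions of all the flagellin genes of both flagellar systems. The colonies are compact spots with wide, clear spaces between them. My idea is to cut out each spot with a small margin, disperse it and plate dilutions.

Would I be leaving cells behind? With swimming Bradyrhizobium I would, because clear agar 4 mm past the edge can hold around 10⁷ CFU/ml, and gaps around 10⁸. But that requires cells to swim out, and this strain cannot make flagellar filaments. Its cells stay where they grow, so those figures do not apply and the visible spot is a sound guide.

I will cut out each colony through the full agar depth, disperse it and plate dilutions. CFU per colony is the count times the suspension volume, divided by the product of plated volume and dilution.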